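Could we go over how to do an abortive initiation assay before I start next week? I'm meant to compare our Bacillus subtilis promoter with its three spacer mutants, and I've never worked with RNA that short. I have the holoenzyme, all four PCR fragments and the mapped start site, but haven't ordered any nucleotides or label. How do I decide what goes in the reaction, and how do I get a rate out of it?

Give the polymerase a dinucleotide primer and only the next NTP, radiolabeled. It will repeatedly make and release one trinucleotide, whose accumulation gives your rate.

1. Order a dinucleotide matching +1 and +2 of the nontemplate strand, plus the +3 NTP, both cold and alpha-32P-labeled. If +4 is the same base as +3, you'll get longer products, so consider a −1/+1 primer with the +2 NTP. Buy high-purity nucleotide to limit readthrough.
2. Start with 10 nM DNA and 50 to 100 nM holoenzyme in 30 µL of 40 mM Tris pH 8, 10 mM magnesium chloride, 50 mM KCl, 1 mM DTT and 0.1 mg/mL BSA. Preincubate for ten minutes at 37 °C. Leave out heparin, since many B. subtilis open complexes are unstable.
3. Add dinucleotide to 250 µM and NTP to 25 µM, with about 5 µCi of label. At 1, 2, 5, 10 and 20 minutes, quench 4 µL into an equal volume of formamide with 25 mM EDTA. Include no-DNA and no-primer controls.
4. Run a 20 to 25% urea gel, stopping while the free NTP is still on it. Wrap it and expose it wet to a phosphor screen. Don't precipitate the samples or fix the gel, because you'll lose trinucleotide.
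5. Subtract background, divide product counts by total lane counts, and multiply by the NTP concentration. Plot this against time and divide the slope by the DNA concentration. For example, 2% of 25 µM in ten minutes is 50 nM per minute, or five products per promoter per minute. Use only linear points below 10% conversion.

Pilot the wild type, then compare all four side by side on three days. If signal is weak, try less salt and more dinucleotide, then supercoiled templates. Spacer changes can shift the start site, so check an apparently dead mutant by primer extension.

These rates combine open complex occupancy with product turnover. To measure how quickly the complexes form, add enzyme last and fit the lag at several enzyme concentrations.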